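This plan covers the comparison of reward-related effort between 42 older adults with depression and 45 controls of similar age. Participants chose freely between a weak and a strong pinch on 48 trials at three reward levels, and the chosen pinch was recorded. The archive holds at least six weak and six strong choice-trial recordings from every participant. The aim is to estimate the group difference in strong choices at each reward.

A quick pooled comparison can overstate patients' low-reward effort and miss a high-reward deficit when more patients than controls choose hard throughout. That situation requires group counts and results with and without those participants. It is not found consistently, so each dataset should be checked.

In this archive, everyone chose each pinch at least six times, so no such participants exist. We will therefore fit the standard mixed logistic regression to all 87 people, with group, reward, their interaction, age, sex, and participant intercepts and slopes, and report contrasts with confidence intervals at each reward.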